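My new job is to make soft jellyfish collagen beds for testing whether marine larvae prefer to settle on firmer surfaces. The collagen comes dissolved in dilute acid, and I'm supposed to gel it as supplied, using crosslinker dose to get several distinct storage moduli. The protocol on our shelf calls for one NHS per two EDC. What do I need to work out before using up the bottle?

The larvae need a real choice of stiffness, and the shelf protocol could deny them one. Tilapia skin collagen gelled from acid has a wider, more orderly dose response at NHS:EDC of 0.1 than at 0.5 or 1. Jellyfish is a long way from tilapia, so I'll treat 0.1 as my opening bet. I won't skip NHS, as that leaves the fish gels only a third to half as stiff.

I need nine pilot gels at 0.3 wt%, three each at 22, 50 and 100 mM final EDC, with NHS at a tenth of each. I'll combine collagen and aqueous EDC, NHS and NaCl ice-cold, leave out neutralizing buffer, allow a night at 25 °C, and wash in PBS for six rounds of 40 minutes. Rheometry comes at 24 hours and 37 °C, where storage must exceed loss modulus.

Stable gels near 150, 800 and 1,500 Pa would let me keep those doses. Otherwise I'll use my own curve, varying ratio and concentration if it's too flat. The rest of the bottle waits until I've measured those nine.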